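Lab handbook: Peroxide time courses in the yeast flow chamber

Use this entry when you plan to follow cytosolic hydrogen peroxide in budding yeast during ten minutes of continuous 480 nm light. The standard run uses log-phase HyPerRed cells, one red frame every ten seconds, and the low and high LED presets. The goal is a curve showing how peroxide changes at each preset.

1. Grow a separate culture expressing the peroxide-insensitive C199S probe. You need it because raw HyPerRed fluorescence under this light holds for a couple of minutes and then drops even when peroxide is increasing. Bleaching probably overwhelms the brightening.
2. Photograph both strains before switching on the LED, so that every cell has its own baseline.
3. Run both strains at both presets with identical timing and camera settings. Fading varies with intensity, so a reference from one preset cannot serve for the other.
4. Divide each cell's readings by its baseline. This removes differences in starting brightness, although the misleading decline remains.
5. Divide each normalized sensor reading by the mean normalized C199S reading from the same time point and preset. This is the essential step, because it cancels fading as long as both probes lose the same proportion.
6. Correct the early frames as well, since a flat stretch does not prove that fading has yet to begin.
7. Treat ratios above 1 as increased peroxide, because the sensor has stayed brighter than fading alone would leave it. File the ratio curves as the result of the run.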